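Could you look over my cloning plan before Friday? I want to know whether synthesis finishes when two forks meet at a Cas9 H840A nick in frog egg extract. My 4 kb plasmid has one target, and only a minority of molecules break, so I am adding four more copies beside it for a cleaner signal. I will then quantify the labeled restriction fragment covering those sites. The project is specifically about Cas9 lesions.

Keep your single target. Five in tandem increase collapse but can suppress the synthesis you want to measure, possibly because Cas9 stays bound. Intermediate numbers are untested.

Correct for the unbroken molecules instead. From early undigested linear (L) and circular (C) monomers, calculate f = 2L/(L + C). At two hours, normalize your fragment to a control fragment and a nuclease-dead reaction. Repair means exceeding 1 − f/2, adjusted for replication efficiency, so 40% collapse sets the bar at 80%. That margin is narrow and noisy, so plan about six replicates.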